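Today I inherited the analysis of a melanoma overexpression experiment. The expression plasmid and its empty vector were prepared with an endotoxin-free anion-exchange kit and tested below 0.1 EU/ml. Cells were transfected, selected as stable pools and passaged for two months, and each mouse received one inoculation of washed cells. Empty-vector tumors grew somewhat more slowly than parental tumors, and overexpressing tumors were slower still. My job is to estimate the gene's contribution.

A quick comparison with parental tumors would overstate the gene's effect, because it would include whatever selection and vector carriage did to the cells. The empty-vector pool is my proper baseline.

Do I need to question the plasmid's purity too? I would if kit-purified DNA had been injected repeatedly into or around the tumors. In that setting, bacterial stimulants undetected by endotoxin testing can delay growth, and Triton X-114 extraction should precede any claim about the backbone. Here, however, the preparation only touched cells in a dish. Two months of passaging and the final washes would have diluted away any carryover, and the mice never received the plasmid solution. Repurifying it would answer nothing.

I will therefore run the usual analysis. I will model log tumor volume over time, allowing for repeated measurements within each mouse, and report the growth-rate difference between overexpressing and empty-vector tumors with a confidence interval. The parental curve will appear for context, and I will recommend independently derived pools to confirm that the difference follows the gene.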